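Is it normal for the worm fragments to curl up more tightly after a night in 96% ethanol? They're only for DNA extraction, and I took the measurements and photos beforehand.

Yes, that's normal. Strong ethanol draws water out of the tissue, so the fragments shrink, stiffen and curl, which does the DNA no harm.

Keep them in at least ten times their volume of ethanol in tightly capped tubes, preferably in the fridge or at −20 °C, and replace it once if they went in wet. When you extract, let the ethanol evaporate for about ten minutes before adding lysis buffer and proteinase K. Do that in the extraction tube, because dry fragments are brittle and easily flick away.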